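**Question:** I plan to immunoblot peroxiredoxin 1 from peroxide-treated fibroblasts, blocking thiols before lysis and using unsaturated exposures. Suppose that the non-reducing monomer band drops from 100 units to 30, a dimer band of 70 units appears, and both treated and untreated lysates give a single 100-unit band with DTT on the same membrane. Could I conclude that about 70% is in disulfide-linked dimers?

**Best answer:** You're comparing oxidation states through one antibody, and a modification that hides its binding site can make protein seem to have left a band. That probably happens with the transcription factor MITF, whose monomer band fades after peroxide and returns with DTT, although most of the protein can stay at monomer size. Measuring that distribution takes a diagonal gel, which separates first and reduces afterwards.

Concealment, however, leaves a shortfall in the lane, and you would have none. Your 30 plus 70 equals both the untreated signal and the reduced total, and the dimer gains just what the monomer loses.

So yes, use ordinary densitometry. Subtract background, divide dimer by the lane total, and report roughly 70% in disulfide-linked species of dimer size.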